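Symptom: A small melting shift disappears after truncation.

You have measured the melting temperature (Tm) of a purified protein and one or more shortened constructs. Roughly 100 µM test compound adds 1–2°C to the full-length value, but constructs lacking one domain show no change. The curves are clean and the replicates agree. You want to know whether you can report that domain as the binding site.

Possible cause: The domain may contain a pocket, or it may simply offer a hydrophobic surface to which many molecules, including detergents, stick weakly. More replicates or a dose series of melts will not separate these explanations, because both can be reproducible and dose dependent.

Remedy: Work through these checks, giving priority to the detergent comparison and the saturation test.

1. Set up every construct at about 7.5 µM with equal buffer and DMSO. Test vehicle, compound, a known ligand, and CHAPS at the compound's concentration, staying well below its critical micelle concentration.
2. Test compound on top of saturating known ligand. Extra stabilization points outside that pocket but may still be nonspecific.
3. Subtract the matched reference Tm from each treated Tm, and estimate the error from replicates. If CHAPS and compound share a pattern across constructs, the scans cannot identify a site.
4. Run surface plasmon resonance, halving the concentration repeatedly from about 200 µM as solubility permits. Include the known ligand. Fit R = Rmax × C/(Kd + C), where R is the response at concentration C. The one-site ceiling is the immobilized protein response × compound molecular weight/protein molecular weight. No plateau and an excessive Rmax indicate nonspecific or very weak binding.
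5. Measure stoichiometry by isothermal titration calorimetry, subtracting dilution heats. A flat trace leaves weak binding possible, since a sigmoid requires protein well above Kd.
6. Name the domain only when saturation, stoichiometry, and truncation agree. For a detergent-like shift without saturation, report domain dependence with no evidence of a specific site in the range examined.

Caution: Evidence for the detergent comparison is narrow, and labs' results vary. Detergents can also depress Tm, sometimes by many degrees, so establish the direction and size under your conditions. Specific ligands can give small shifts too, so avoid fixed cutoffs.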